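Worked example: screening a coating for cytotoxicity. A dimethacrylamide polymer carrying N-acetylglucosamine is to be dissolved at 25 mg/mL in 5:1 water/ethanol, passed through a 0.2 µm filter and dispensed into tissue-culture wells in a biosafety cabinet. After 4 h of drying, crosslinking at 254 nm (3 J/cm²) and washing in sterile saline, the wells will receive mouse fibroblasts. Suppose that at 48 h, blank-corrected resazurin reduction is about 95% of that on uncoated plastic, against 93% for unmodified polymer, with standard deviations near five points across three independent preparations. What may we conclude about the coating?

Resazurin reduction reflects the combined number and metabolic activity of living cells in a well. A coating that killed fibroblasts or substantially slowed their growth over 48 hours should lower it. Here the signal is about five points below plastic, comparable to the variation between preparations and far above the customary cytotoxicity threshold of 70%. With three preparations, a rough 95% confidence interval is 83–107%.

One consideration is whether the cells actually met the coating. A dissolved polymer should pass through a 0.2 µm filter, and drying deposits whatever was dispensed. At 25 mg/mL, even a large filtration loss would leave enough to cover the well. Retention through washing depends on crosslinking, and 3 J/cm² is a substantial dose for a thin film designed to be photocrosslinked. Nearly all the film would have to disappear for this to become a test of bare plastic. Viability alone cannot demonstrate retention, but nothing given indicates such a failure.

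Another consideration is whether the material could generate signal and conceal cell loss. Polymer-bound N-acetylglucosamine and the amide backbone are not effective resazurin reductants under culture conditions. They would have to supply roughly a quarter of the control signal, after blank correction, to disguise a result at the toxicity threshold. That is implausible, and the similar value without the sugar argues against interference from the modification.

The coating, as crosslinked and washed, therefore shows no appreciable cytotoxicity toward these mouse fibroblasts over 48 hours by this metabolic assay. The two-point difference from unmodified polymer is within the scatter, so adding N-acetylglucosamine shows neither a penalty nor a benefit. The coating passes this initial screen, although the result does not extend to unwashed material or long-term exposure.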